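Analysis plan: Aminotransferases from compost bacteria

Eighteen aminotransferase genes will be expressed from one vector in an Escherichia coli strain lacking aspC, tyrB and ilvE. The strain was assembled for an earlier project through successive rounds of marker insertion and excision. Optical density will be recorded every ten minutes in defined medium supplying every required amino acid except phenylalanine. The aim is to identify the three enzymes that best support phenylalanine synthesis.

The host will be qualified before any enzyme is scored. Repeated marker excision can leave unintended changes that restrict growth. All adequate enzymes would then reach the same rate as the positive control, and scores expressed as a percentage of that control would flatter weak candidates.

The first run will contain the undeleted ancestor, the host with empty vector, and the host with native tyrB, all in the assay medium. We will fit µ as the slope of ln(OD) against time during exponential growth and calculate recovery as µ(tyrB rescue)/µ(ancestor).

No fixed cutoff will apply, because plasmid burden and expression also affect recovery. However, a value around one third, with unrelated enzymes giving nearly equal rates, will prompt us to remake only the three deletions with Cas9 in a healthy parent. Correct deletion junctions will not overrule that decision, since they say nothing about the remaining genome.

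After any rebuild, we will repeat the controls and measure all eighteen genes. If rates still cluster, extract assays will distinguish similar enzymes from growth that is insensitive to activity. Product formation will be checked before the final three are chosen.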